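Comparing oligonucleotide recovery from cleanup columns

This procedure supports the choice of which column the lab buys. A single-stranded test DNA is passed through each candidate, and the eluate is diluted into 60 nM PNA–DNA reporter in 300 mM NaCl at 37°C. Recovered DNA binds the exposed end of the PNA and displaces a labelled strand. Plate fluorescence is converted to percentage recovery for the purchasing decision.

1. Build the reporter with a ten-base PNA toehold. The six bases that suffice in all-DNA systems sacrifice considerable speed, because this reaction accelerates with added length through ten. Gains beyond that are unestablished.
2. Plan on 10⁵ M⁻¹s⁻¹ as the best case and 3 × 10⁴ as a working margin. The familiar 10⁶ is at least tenfold too high for DNA invading a PNA–DNA duplex.
3. Keep reporter in large excess and estimate the wait as t90 ≈ 2.3/(kR). At R = 60 nM, this spans about 6–21 minutes. Wells read early are still brightening, so loading order can masquerade as better recovery.
4. Monitor pure test DNA every 20 seconds for at least an hour, because the planning values derive from a narrow set of sequences. Check its final level against fully displaced material, as a slow rise can appear flat.
5. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and incubate eluates for 4.6/k_obs. They will then be 99% reacted, so brightness reflects the amount recovered.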